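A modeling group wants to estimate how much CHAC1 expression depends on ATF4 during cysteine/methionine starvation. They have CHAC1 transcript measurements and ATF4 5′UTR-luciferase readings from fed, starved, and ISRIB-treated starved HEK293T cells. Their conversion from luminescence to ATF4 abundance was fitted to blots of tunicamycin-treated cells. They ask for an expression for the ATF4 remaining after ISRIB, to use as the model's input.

Luminescence reflects luciferase made through ATF4's leader, whereas ATF4 abundance also reflects its own transcription and turnover. A conversion fitted under ER stress therefore need not hold in starvation, where ISRIB can eliminate the weak reporter response yet leave ATF4 elevated.

Let U, S and I be the fed, starved and drug-treated starved signals. Starvation adds S − U and ISRIB removes S − I, so the induced fraction remaining is 1 − (S − I)/(S − U), provided S − U well exceeds noise. Evaluate this separately for luciferase and time-matched starvation blots, and give the model the blot value. The reporter's zero could misassign residual CHAC1 to other regulators.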